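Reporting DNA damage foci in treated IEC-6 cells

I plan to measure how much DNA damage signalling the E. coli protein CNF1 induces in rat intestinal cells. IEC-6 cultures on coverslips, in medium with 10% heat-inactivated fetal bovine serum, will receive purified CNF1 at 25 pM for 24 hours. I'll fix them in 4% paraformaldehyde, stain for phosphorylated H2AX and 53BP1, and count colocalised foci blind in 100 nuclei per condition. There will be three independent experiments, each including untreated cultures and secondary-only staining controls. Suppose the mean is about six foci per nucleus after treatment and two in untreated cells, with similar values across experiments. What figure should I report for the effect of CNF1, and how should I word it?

Report about four additional foci per nucleus, a threefold increase: "CNF1 (25 pM, 24 hours) increased colocalised γH2AX/53BP1 foci in IEC-6 cells from about two to six per nucleus, indicating increased DNA damage signalling." Give the standard deviation of the experiment means, with n = 3.

The absolute difference accounts for background foci, and the cultures are your independent replicates. Endotoxin can accompany proteins purified from E. coli, but 25 pM CNF1 is only about 3 ng/ml. Even contamination at 1% by mass would contribute roughly 30 pg/ml, far below the microgram-per-millilitre doses typically used to stress these cells. You can reasonably attribute the increase to CNF1.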